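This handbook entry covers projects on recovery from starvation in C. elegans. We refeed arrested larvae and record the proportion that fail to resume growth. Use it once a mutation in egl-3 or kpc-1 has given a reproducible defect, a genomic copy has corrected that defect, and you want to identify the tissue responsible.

1. Restore the enzyme separately in peptide-producing neurons, intestine and muscle. Convertases sometimes rescue from tissues without detectable substrate, perhaps through secretion, so one success cannot locate their normal source.

2. Score non-transgenic siblings, because no tissue is guaranteed to be negative.

3. Check each outcome in this assay. Limited dauer evidence suggests intestine can equal neurons, but labs differ, and other traits respond only to specific neurons.

4. Assign a requirement only after tissue-specific knockout and single-copy rescue, since arrays show merely what can suffice.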